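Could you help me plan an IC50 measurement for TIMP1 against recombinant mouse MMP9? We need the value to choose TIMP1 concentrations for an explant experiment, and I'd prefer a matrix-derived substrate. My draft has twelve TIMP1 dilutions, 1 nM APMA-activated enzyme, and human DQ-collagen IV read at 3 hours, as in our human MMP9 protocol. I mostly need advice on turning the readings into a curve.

Build the curve on DQ-gelatin, which is also matrix-derived. Human MMP9 works in your draft assay, but going by bench experience, even active mouse MMP9 at 1 nM will give no usable collagen IV signal, leaving TIMP1 nothing measurable to suppress.

Use 1 nM mouse enzyme and 25 µg/ml DQ-gelatin, and read at 485/520 nm after 30 minutes. With the TIMP1-free wells clearly above the no-enzyme blank, calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Fit this against log TIMP1 concentration, and report the IC50 with its substrate and enzyme dose.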